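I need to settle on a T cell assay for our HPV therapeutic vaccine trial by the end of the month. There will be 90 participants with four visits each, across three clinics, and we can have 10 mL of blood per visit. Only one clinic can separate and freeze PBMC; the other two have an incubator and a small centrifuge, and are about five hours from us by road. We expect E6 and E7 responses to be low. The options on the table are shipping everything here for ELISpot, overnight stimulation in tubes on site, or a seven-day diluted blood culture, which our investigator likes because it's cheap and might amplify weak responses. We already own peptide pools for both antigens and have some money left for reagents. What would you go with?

I'd ship everything to your lab, freeze PBMC centrally and use a cultured IFN-gamma ELISpot as the main readout. Five hours by road is workable, and E6 and E7 responses are often too rare to measure reliably ex vivo. Your investigator is right to want amplification, but diluted blood puts very few specific cells in each well and leaves none to retest. Your peptide pools are also better suited to PBMC or overnight assays. Over a week in whole blood, peptides can give little or no IFN-gamma, probably because they degrade.

1. Collect into sodium heparin in the morning and ship in insulated boxes at room temperature, aiming to process within eight hours. Treat all three clinics alike so that handling doesn't create a site effect.
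2. Expect roughly 10 million PBMC per visit, and fewer after thawing. Freeze two vials and store them in liquid nitrogen.
3. Thaw all four visits from each participant together. Culture about 2 million cells per antigen with peptides at 1 to 2 µg/mL each for ten days, adding IL-2 at 10 to 20 IU/mL from day three. Combine E6 and E7 if cells are short.
4. Wash and rest the cells overnight without IL-2, then plate 50,000 to 100,000 per well in triplicate against peptide and matched DMSO, with PHA as a positive control. Include a frozen reference donor in every run.
5. Define a response beforehand, for example as clearly above background and at least twice the pre-vaccination value. Expansion makes the result semiquantitative, so don't report it as a circulating frequency.

This month, run a trial shipment from each clinic and compare immediate with delayed processing. Test the culture on a few donors, ideally including known HPV responders. Spend the remaining money on couriers, precoated plates and one screened lot of human AB serum.

If same-day delivery proves unreliable, use overnight tube stimulation at all sites, measuring IFN-gamma and IP-10 centrally, and accept that you may miss weak responders. Choose the seven-day blood culture only if you can't staff 360 PBMC preparations and a pilot shows that it detects E6 and E7 responses. In that case, budget for low-endotoxin recombinant E6 and E7. Peptides do work in this assay in some labs, so compare your pools with the proteins in known responders before buying in bulk.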